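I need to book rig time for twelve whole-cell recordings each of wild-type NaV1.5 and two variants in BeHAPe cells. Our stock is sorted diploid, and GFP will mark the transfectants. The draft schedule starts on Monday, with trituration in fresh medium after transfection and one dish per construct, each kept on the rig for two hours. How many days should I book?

Tiny haploid cells would be the obvious threat to my yield, but this stock is diploid. What the schedule overlooks is that the cells get worked on before I measure them, and cells answer back, often by functioning badly. Primary vascular cells express introduced DNA poorly, probably because delivering it sets off their defences.

For BeHAPe, the triggers are fresh medium and pipetting shear, and the response is blebbing that can prevent seals. Counting on two good hours per dish would further overestimate my yield, and I might label a variant unrecordable.

Monday is too soon. I first need filtered conditioned medium from a culture kept a week after confluence. The evening before each session, I'll lift with Versene, resuspend in that medium, use a 10 µm mesh with minimal pipetting, and plate in it. With about 30 minutes per dish in bath solution, I should allow at least 36 dishes, plus failures. There's no established seal rate, so I'll book one pilot day and calculate the rest from its yield.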